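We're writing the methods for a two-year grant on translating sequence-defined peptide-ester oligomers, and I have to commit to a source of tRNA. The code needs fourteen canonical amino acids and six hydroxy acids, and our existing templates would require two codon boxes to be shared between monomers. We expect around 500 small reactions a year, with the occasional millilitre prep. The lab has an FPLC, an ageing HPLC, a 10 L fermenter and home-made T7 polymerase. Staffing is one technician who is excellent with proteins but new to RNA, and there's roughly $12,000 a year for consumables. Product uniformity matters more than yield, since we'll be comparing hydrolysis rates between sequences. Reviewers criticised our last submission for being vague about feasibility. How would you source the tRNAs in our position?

I would commit to making every tRNA by T7 transcription, for use in a tRNA-free reconstituted system. Bulk cellular tRNA contains modified species that read across codon boxes, and even purified fractions carry contaminants that would compromise uniformity. Shared boxes also need evenly matched readers, since a native tRNA can invade a weaker transcript's codon. Budget for at least 21 transcripts including the initiator, plus any needed for synonymous codons in your templates.

Let synthetases charge the canonical set in the reaction, and precharge the six hydroxy acids onto orthogonal tRNAs with flexizyme. Omit unused amino acids and synthetases. Start near 5 µM per canonical tRNA and 25 to 50 µM per precharged tRNA. Five hundred 5 µL reactions plus three 1 mL preps would consume about 0.7 mg of each canonical tRNA and 3.5 to 7 mg of each carrier annually. Make double that. At a conservative 0.5 to 1 mg purified per millilitre, this means roughly 100 to 200 mL of transcription. I would allow $4,000 to $5,000 a year, costing translation components and activated monomers separately.

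Purify by FPLC anion exchange, which suits your technician's skills, and use denaturing gels for difficult species. Templates with two 2′-O-methyl residues at the antisense 5′ end reduce extra nucleotides, and excess GMP supplies mostly monophosphate ends. For tRNAs not starting with G, use a leader removed by a ribozyme or RNase P.

The main risks are weak charging of unmodified Glu, Lys and Ile tRNAs, and cross-reading in the shared boxes. For charging, add more synthetase, with overexpression of those individual tRNAs in your fermenter as the fallback outside the shared boxes. Split boxes between pyrimidine-ending and purine-ending codons. Even transcripts can misread A-ending codons, so budget for hyperaccurate S12 mutant ribosomes, which reject anticodon G opposite a third-position A but still admit C there. Hydroxy acids may behave differently, so check yield and product mass for each shared codon with all competitors present. Rebalance the tRNAs, and resynthesise any templates that won't decode cleanly.

For reviewers, promise both split boxes validated by month four and the full set by month eight, with at least 95% correct product by LC-MS at a core facility. Pilot data from one box would be particularly persuasive. Pool and aliquot year-long lots so that batch differences can't masquerade as differences in hydrolysis.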